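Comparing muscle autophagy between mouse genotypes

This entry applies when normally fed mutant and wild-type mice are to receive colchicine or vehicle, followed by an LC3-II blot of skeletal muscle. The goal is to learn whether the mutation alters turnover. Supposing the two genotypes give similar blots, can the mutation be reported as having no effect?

First confirm that wild-type LC3-II is higher with colchicine than with vehicle. Otherwise, similar blots say nothing about flux. Two days at 0.4 mg/kg/day usually suffices in fed mice, though laboratories report differing outcomes.

If there is no rise, check the blot, injections and group size. Leave the dose alone, as 0.6 mg/kg can be deadly. Next, pilot approved, monitored fasting during treatment, which reveals induced flux in tibialis anterior of four- to five-month-old males and needs testing elsewhere.

If fed wild types respond, retain the fed design and compare each genotype's increase.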